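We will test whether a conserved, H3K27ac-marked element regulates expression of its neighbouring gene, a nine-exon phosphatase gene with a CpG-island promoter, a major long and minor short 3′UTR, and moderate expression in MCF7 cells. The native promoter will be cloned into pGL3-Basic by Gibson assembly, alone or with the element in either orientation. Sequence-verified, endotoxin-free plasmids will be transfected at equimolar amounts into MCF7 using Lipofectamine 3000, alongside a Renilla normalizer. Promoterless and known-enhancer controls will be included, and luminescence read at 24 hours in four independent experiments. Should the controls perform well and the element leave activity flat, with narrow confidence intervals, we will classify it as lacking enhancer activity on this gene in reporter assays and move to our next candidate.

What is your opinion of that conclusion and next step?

A flat result with working controls would exclude several ordinary failures. The known enhancer would show that transfection and detection can reveal an increase, while using the native promoter largely answers concerns about promoter compatibility. A CpG-island promoter might be active enough to limit headroom, but moderate endogenous expression gives no particular reason to expect saturation. Plasmids also lack normal chromatin and genomic distance, although your wording already restricts the claim to reporters.

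The more specific concern lies between transcription and light output. A nascent transcript only yields luciferase if it is cleaved and polyadenylated, and transcripts that escape processing are largely degraded. In pGL3-Basic, that step uses the very efficient SV40 late polyadenylation signal. Your gene has two 3′UTR forms, with the short one in the minority, which suggests a weaker proximal site that most polymerases pass. An element acting through the promoter could influence recruitment of processing factors or elongation, and thereby increase cleavage at that site. With the SV40 signal already capturing most transcripts, this activity would have little room to show.

The element could therefore alter the isoform balance, or the amount of mature message, while your reporter remains convincingly flat. A control enhancer that raises initiation would still work, and narrow confidence intervals would not expose the omission. Two isoforms do not establish this mechanism, but they make it relevant to your question about the gene's expression.

Before moving on, I would add one comparison, replacing the SV40 signal with the gene's proximal polyadenylation site and its flanking sequences, and testing that reporter with and without the element beside your existing constructs. An increase confined to the native site would point towards regulation of 3′ end processing. If both stay flat, record the negative for those configurations and proceed. I am fairly confident that the present design could miss such activity, though much less sure that this element has it.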